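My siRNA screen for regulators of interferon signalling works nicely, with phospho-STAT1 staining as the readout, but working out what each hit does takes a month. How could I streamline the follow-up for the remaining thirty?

Run all thirty in parallel through plate assays that place them in the pathway, and save the month for the best few.

1. Confirm hits with individual siRNAs and qPCR, dropping those that mainly kill cells.
2. Compare interferon beta with gamma. Type I specificity suggests IFNAR, TYK2 or STAT2, while shared effects suggest JAK1 or STAT1.
3. Stain phospho-STAT1 at 0, 15, 30, 120 and 240 minutes to separate activation from shutoff defects.
4. Measure total STAT1 and surface receptors to catch abundance changes.
5. Check MX1 or IRF1 induction for functional impact.

Include JAK1, IFNAR1 and USP18 siRNAs as references, cluster the profiles, and take one or two hits per group into rescue experiments. Record cell counts throughout, since density affects interferon responses.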